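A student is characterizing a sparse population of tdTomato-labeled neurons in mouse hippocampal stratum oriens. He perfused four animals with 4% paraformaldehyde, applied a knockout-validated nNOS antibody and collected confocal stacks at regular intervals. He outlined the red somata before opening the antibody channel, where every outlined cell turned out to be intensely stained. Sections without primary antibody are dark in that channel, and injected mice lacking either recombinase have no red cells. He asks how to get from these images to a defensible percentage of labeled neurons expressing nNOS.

Every labeled soma is already stained, which leaves no negative cells to explain. The ordinary ratio will serve, as some bookkeeping shows.

Divide the N sampled red cells into three groups. There are S cells with visible somatic nNOS, H cells whose nNOS goes undetected, and A cells that lack it. Then

N = S + H + A.

The true expressing fraction is (S + H)/N, whereas the microscope gives S/N. The shortfall is H/N, and it cannot exceed (N − S)/N, the fraction that appears unstained.

That shortfall matters when many reporter cells look negative after 4% paraformaldehyde. The fixative can obscure nNOS, probably through epitope masking, and brief fixation in 1% is then needed to help distinguish H from A. Strongly expressing neurons, however, can stain well at 4%. In this sample S equals N, so H and A are both zero. Gentler fixation could not add a single positive cell.

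He should therefore finish the analysis with the stacks he has.

1. He keeps the original outlines as his denominator, counting each cell once. Because he drew them from tdTomato alone, nNOS brightness did not determine which cells were included.
2. He confirms in single optical planes that the stain lies inside each outline. Together with his antibody controls, this supports treating S as real signal.
3. He calculates 100 × S/N for each of the four animals and gives the raw counts, since complete overlap is more persuasive in a large sample than in a small one.
4. He reports the fixative, antibody, sampling scheme and recombinase controls with the percentages.

The conclusion applies to the labeled population he sampled. It does not say what share of all nNOS neurons carry tdTomato, which would require a different denominator. His own question needs no new tissue or correction factor.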